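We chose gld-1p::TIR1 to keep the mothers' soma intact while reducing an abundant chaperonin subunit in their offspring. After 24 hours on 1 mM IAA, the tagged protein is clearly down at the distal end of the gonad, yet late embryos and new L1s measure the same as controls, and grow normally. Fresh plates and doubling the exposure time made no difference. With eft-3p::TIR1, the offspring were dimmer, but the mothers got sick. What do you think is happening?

The driver is the likeliest problem, and I'd switch to sun-1p::TIR1, which also spares the mothers' soma but stays active into the early embryo. The usual gld-1 construct is strongest in the distal and pachytene germline and can leave hatchling levels unchanged even at high doses. Chaperonin mRNA is untouched by auxin, so translation in oocytes and embryos may refill the pool, though TIR1 strength or timing could also be responsible. The eft-3p result fits too, since that driver makes TIR1 in the embryo, although sick mothers could also produce dimmer offspring.

To locate the recovery, image the distal gonad, the last oocytes, 2 to 4 cell embryos, comma stage and L1s against untreated controls.

- If early embryos are dim and later ones recover, embryonic synthesis is responsible. You need TIR1 and ligand in the embryo, and a stronger maternal knockdown is unlikely to be enough.
- If oocytes are already bright, the protein is either replenished proximally or survives there. Both sun-1p and mex-5p TIR1 extend into oocytes and early embryos, but check again at hatching.
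- If those drivers also leave a stubborn pool, the degron may be poorly accessible in the assembled complex. This is less likely given your distal depletion, so leave retagging until last.

For the next attempt, make the tag and sun-1p::TIR1 homozygous, give mothers 250 µM IAA for 24 hours from L4 at 25°C, and titrate from there, since your subunit may respond differently. The drop may be only 10 to 15%, so measure fluorescence per body area at hatching in about 100 animals per condition. Score growth within the first six hours, as both can recover during L1.

If that isn't enough, combine your tagged allele with eft-3p::TIR1(F74G), grow the mothers without ligand, and treat isolated early embryos with 5-Ph-IAA-AM, which crosses the eggshell much better than IAA. Pilot roughly 5 to 50 µM alongside solvent and no-TIR1 controls, and wash it out before hatching. Score hatching as well as brightness, because strong chaperonin loss will kill embryos, and expect recovery after washout to take a while.

To use the strains you already have, cross eft-3p::TIR1 males to auxin-treated gld-1p::TIR1 mothers, with both parents homozygous for the tag. Only the offspring then have somatic TIR1. Mate before adding auxin and mark the cross progeny. Depletion will depend on auxin carried into the egg, so it may be partial.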